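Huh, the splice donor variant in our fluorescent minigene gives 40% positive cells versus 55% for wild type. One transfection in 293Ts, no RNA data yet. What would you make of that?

It could be a partial splicing defect, but I wouldn't call it yet. A drop from 55% to 40% is within what two plasmid preps or transfection mixes can produce. Assuming fluorescence requires correct splicing, it argues against complete loss of the donor, unless an in-frame aberrant product also glows.

Percent positive can also hide a large defect, because 293Ts take up so much plasmid that a little correct splicing puts a cell over the gate. Overlay the histograms you already have. A severalfold dimmer variant population would make a real effect more plausible, while similar brightness with fewer positives favors delivery.

Check the donor's flanks too. If they match consensus (G ending the exon, AAGT or GAGT at +3 to +6), even a single change in the GT can leave many cells positive, probably because U1 still pairs well. That may not hold for a weaker donor or the endogenous gene.

Next, I'd run three independent transfections using two preps of each construct. In a 24-well plate, try 100 ng minigene and 50 ng of a second-color marker, made up to 500 ng with empty vector. Include a mutant with both bases of the donor GT changed to show what complete loss looks like. At 24 to 48 hours, compare median reporter-to-marker ratios within the same moderate marker window. If the gap disappears, it was probably transfection efficiency.

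Collect RNA from the first repeat, since that is the most direct test. Treat with DNase, include a no-RT control, and run about 25 to 28 PCR cycles with primers in the vector exons to avoid the endogenous transcript. Look for exon skipping, intron retention and cryptic donor use. Sequence even the normal-sized band, because a donor shifted by a few bases is invisible on agarose. That matters especially if your variant changes the GT itself, since fluorescence can't tell you which junction was used.

If fluorescence stays low but the RNA looks normal, give cells 100 µg/mL cycloheximide for four to six hours to expose products lost to nonsense-mediated decay. For an exonic variant, also check whether it changes the reporter protein. If everything matches wild type, try a relevant cell type or patient RNA before calling it harmless.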